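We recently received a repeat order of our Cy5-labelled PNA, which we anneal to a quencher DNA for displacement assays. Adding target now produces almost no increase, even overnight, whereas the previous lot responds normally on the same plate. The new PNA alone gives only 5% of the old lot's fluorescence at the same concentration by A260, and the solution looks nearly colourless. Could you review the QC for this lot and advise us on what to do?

The new lot most likely contains very little intact Cy5, through either failed labelling or dye degradation. Weak fluorescence from the PNA alone, with almost no colour at the same A260, points to the material itself. I don't have the lot's QC records here, so cannot confirm which occurred.

The quickest check is to scan both lots from 220 to 750 nm at matched concentration. Cy5 absorbs near 650 nm, with an extinction coefficient of about 250,000 per molar per centimetre. A roughly twentyfold lower A650/A260 ratio would confirm that the chromophore is largely missing. If there is instead a strong band near 600 nm, aggregation is possible, and warming a sample in 20% acetonitrile should restore some fluorescence.

Request the original mass spectrum and HPLC traces at both 260 and about 650 nm, since UV purity alone does not establish labelling. A mass matching unlabelled PNA indicates failed coupling or the wrong fraction. If the original data show intact conjugate, ask for a retest and check for exposure to light, strong base, oxidants or TCEP.

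Send the supplier both spectra and your plate comparison, and request a replacement with verified dye content. Keep the vial for analysis and use the old lot meanwhile. Adding more new PNA won't help, because unlabelled duplex would still consume target.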